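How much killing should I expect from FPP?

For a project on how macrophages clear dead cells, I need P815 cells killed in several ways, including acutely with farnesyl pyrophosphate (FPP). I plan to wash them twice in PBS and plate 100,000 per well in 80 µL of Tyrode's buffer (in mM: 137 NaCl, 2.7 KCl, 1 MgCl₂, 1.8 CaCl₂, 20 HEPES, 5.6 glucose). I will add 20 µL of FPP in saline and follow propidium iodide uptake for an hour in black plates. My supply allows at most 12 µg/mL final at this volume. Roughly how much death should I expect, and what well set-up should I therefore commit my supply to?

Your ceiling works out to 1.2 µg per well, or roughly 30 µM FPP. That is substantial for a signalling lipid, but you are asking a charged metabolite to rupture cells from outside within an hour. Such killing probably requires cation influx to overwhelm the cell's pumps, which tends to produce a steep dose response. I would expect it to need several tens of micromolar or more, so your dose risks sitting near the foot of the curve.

Your Tyrode's contains 1.8 mM calcium, which could matter in two opposite ways. It may be the cation whose entry kills the cells. It also binds pyrophosphate groups, and at such a large excess it could take FPP out of solution as you pipette it in. With no dose to spare, it is worth asking whether calcium needs to be there from the start.

Chemistry alone would not tell you the answer or the timing, which come from limited experimental evidence. Cells given FPP in plain saline tend to stay intact until calcium is supplied, and then die at doses a few times lower than Tyrode's requires. That brings your ceiling into the working range, although precipitation has not been proved to explain the difference.

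Expect little or no death in Tyrode's. Instead, suspend the cells in 80 µL of 0.9% NaCl with propidium iodide, add FPP to 12 µg/mL, and after 10 minutes start the reaction with 2 mM CaCl₂. You remain near the threshold, so measure the dead fraction in a couple of wells against calcium alone before committing everything.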